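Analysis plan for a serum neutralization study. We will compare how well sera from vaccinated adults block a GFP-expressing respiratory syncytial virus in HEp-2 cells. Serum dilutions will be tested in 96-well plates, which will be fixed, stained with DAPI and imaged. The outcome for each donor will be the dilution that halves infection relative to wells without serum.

A fusing reporter virus can leave syncytia that show no GFP, and a GFP-only score treats their nuclei as uninfected. This occurs, at an unknown frequency, with MHV-A59-GFP in L929 cells. Whether it extends to our virus is an open question, so we will check before testing sera.

A pilot will image GFP and Annexin V hourly for 48 hours, or longer if GFP is still rising. We will fix near maximum GFP, before death climbs steeply.

Syncytia will be detected from DAPI alone as unusually tight nuclear clusters, starting with a cutoff of more than 40 μm across. Outlines must match those drawn by eye, uninfected wells must give few hits, and a neutralizing antibody must lower the count.

We will then compare GFP-negative clusters in infected and equally dense uninfected wells, using viral antigen staining to identify ordinary clumps. If both have as many, we will retune detection or substitute antigen staining. If dark clusters are rare, GFP and nuclear counts will suffice. If they are common and infection-specific, we will report syncytia alongside GFP area and cell number.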